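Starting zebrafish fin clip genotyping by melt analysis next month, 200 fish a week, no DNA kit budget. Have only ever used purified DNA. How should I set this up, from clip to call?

I'd use hot NaOH lysis in 96 well plates, which costs almost nothing and is clean enough for melt analysis. Anaesthetise the fish in buffered tricaine, about 160 mg/L, under your approved protocol, and take 1 to 2 mm of tail fin. Clean the tools between fish, and house each in a tank labelled with its well position. Holding space is often the bottleneck, so two or three batches a week works well.

Submerge each clip in 50 µL of 50 mM NaOH, seal, and heat at 95 °C for 20 minutes. Cool, add 5 µL of 1 M Tris at pH 8, mix and spin. Leftover tissue is normal. Dilute some supernatant 1:10 in water and don't bother quantifying it. Keep clips similar in size, because differences in salt and DNA shift melting temperatures.

Design a 70 to 120 bp amplicon across the mutation, avoiding known polymorphisms. Use 1 µL of diluted lysate in 10 µL, with 200 to 300 nM primers and a mix containing a saturating dye such as EvaGreen. Start with 40 cycles, annealing at 60 °C. Then denature, cool quickly to form heteroduplexes, and melt from 65 to 95 °C in 0.1 to 0.2 °C steps, having checked that your instrument supports high resolution melting.

Every plate needs a blank and known wild type, heterozygous and mutant controls, lysed the same way, since purified DNA can melt differently. Call from normalised difference plots, and repeat anything ambiguous or amplifying several cycles late, trying further dilution first. Heterozygotes usually stand out by shape, but the two homozygotes can overlap. If so, mix those samples equally with wild type lysate before PCR, and mutants will look heterozygous.

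Before next month, try about 24 fish and confirm the calls by sequencing. If an allele won't resolve, use a restriction digest or KASP for point mutations, or a 3 to 4% gel for indels above about 10 bp.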